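Dear colleague,

Tiny intestinal glands, settled in a dish, can float off when given magnesium-free buffer, probably because their adhesion proteins need that ion. Those lost during washing take their hormone with them, so the assay reads low. Any sample can be like this, secure in one condition and loose in the next. That brings me to your plan.

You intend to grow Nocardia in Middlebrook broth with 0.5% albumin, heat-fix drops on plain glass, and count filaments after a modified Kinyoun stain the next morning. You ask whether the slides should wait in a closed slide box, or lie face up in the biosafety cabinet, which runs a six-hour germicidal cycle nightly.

Your sample also meets new liquids between preparation and measurement, and whatever lets go is never counted. The smear corresponds to the glands, and the stain and rinses to the buffer. You could mistake good growth for poor growth. But while a buffer can be changed, you can't skip rinsing, so you need a stronger bond.

I would choose the cabinet. Albumin and heat hold mycobacterial broth smears poorly, but UV-C afterwards makes that albumin an effective adhesive. For Nocardia, I only suspect the same. Dry the smears fully, fix at 65°C for 2 hours, and leave them uncovered under the lamp for at least 4 hours with the cabinet closed. Handle them as viable afterwards.

Since UV can weaken acid-fastness, which is already slight in Nocardia, first prepare three pairs of slides and shield one of each with dark paper. Adopt the exposure if the uncovered slides keep more well-stained filaments.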